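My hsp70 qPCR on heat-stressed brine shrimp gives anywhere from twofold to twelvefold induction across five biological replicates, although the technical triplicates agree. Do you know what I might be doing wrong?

You may not be doing anything wrong. Hsp70 responds steeply to temperature and time, so this much spread is common. Agreeing triplicates only clear the qPCR pipetting, and I would look at these earlier steps, likeliest first.

1. The heat dose or recovery time varies. A degree or fifteen minutes can matter. Transfer animals into preheated seawater in a circulating bath, measure the temperature in a dummy tube, and stagger the starts so every sample is snap-frozen on schedule. For nauplii, 37 °C for 30 minutes is a common starting point.

2. The control baseline varies. Crowding, low oxygen or sieving can raise hsp70, and your whole range is only about 2.6 cycles. Keep density and aeration constant, and give controls the same transfers.

3. The animals differ in stage. Nauplii develop quickly, so collect them within a two-hour hatching window and pool 50 to 100 per sample. With adults, match sex and reproductive state.

4. The reference gene or reverse transcription varies. Use equal amounts of DNase-treated RNA, make all the cDNA in one batch, and normalise to two references you have checked under heat. Rinse and blot the animals before freezing to limit salt carryover.

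Your existing Ct values are the quickest way to tell these apart. Plot ΔCt for control and heated samples separately. Scatter mainly in the heated group points to dose or timing, scatter in the controls points to baseline, and scatter in both suggests stage or normalisation. If the reference Ct moves by more than about a cycle at equal input, deal with that first. A tenfold cDNA dilution should add about 3.3 cycles, and much less suggests inhibition.

Before repeating, try recoveries of 0, 1, 2 and 4 hours and choose a time when expression is high and changing slowly. If the spread persists, treat it as biological, use six to eight replicates, do the statistics on ΔCt, and report the geometric mean fold change with its confidence interval.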